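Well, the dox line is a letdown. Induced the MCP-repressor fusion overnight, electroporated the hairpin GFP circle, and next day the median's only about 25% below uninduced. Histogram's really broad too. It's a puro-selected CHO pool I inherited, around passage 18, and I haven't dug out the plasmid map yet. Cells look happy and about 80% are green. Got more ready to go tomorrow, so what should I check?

My bet is that only part of the pool induces, since puro resistance doesn't guarantee the dox cassette is still active.

- Check the map for which repressor it is, a tag or fluorescent marker, and that the transactivator is supplied. Stain for the fusion with and without dox, and compare GFP in positive and negative cells. If only positives are repressed, sort, clone or thaw an earlier passage.
- Induction may be weak. Use fresh dox at 1 µg/ml, keep it on after electroporation, and read at 48 hours too, because GFP lingers.
- The circle may be swamping the repressor, so try fivefold less, with mCherry mRNA to gate on delivery.
- Include parental CHO, since leaky repression shrinks the difference.

If you have fusion mRNA, co-electroporate it. Strong repression then points to the line. If it's still weak, the repressor may be modest on circles, as YTHDF2 can be. Try MCP-CNOT7 or MCP-DCP1A mRNA alongside, as both can repress circles strongly, though that needs confirming in CHO.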